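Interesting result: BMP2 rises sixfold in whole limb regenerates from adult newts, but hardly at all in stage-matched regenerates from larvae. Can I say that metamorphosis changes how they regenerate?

Not yet. You can say that BMP2 induction in whole regenerates differs between adults and larvae, provided a test of the interaction between life stage and regeneration supports it.

I'd first suspect the baseline. Larval limbs are still growing and may already express plenty of BMP2, so both could reach the same level with very different fold changes. Compare normalized expression in all four groups, intact and regenerating. Next is tissue composition, since matching stages doesn't match the proportions of epidermis, skeleton, blood and mesenchyme. Adult newt red cells are nucleated and can express BMP2 and clump in blastema vessels, so they could raise the adult signal without resident cells changing. This may not hold in your animals, so assay blood, then purified red cells if it is positive. Larvae also regenerate quickly, so you could have missed a brief peak.

I'd run HCR for BMP2 with Prrx1 and the appropriate adult or larval globin on intact limbs and three regeneration stages, using four or five animals per group. That shows which cells make it, and when. If the difference holds in comparable cells or traces to red cells, whose BMP2 could still matter, inhibit BMP signaling with noggin or LDN-193189 at both life stages, confirm that pSmad1/5 falls, and compare outgrowth. This tests the pathway, so singling out BMP2 would take a targeted knockout.

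To implicate metamorphosis rather than age or size, compare siblings of the same age with metamorphosis accelerated by thyroid hormone or blocked with methimazole. The idea is plausible, since newts are known to switch from satellite cells to fiber dedifferentiation for muscle regeneration after metamorphosis.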